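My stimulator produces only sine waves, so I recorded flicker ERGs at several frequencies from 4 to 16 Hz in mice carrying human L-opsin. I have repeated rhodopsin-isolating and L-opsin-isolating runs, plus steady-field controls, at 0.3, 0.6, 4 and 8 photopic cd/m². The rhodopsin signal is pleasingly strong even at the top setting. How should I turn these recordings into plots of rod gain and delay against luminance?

The standard route is to plot the fundamental's Fourier amplitude and convert its phase to delay, but amplitude ignores sign, and a reversal then masquerades as a half-cycle lag. Between about 2.5 and 10 cd/m², these mice can answer rhodopsin modulation with a sign-reversed cone-like signal approaching the size of the direct cone response. Your strong signal may be just that.

Settle polarity first. Reference every phase to the modulated pigment's excitation, never to one LED, and keep responses that repeat and exceed the steady-field noise. At each luminance, subtract the L-opsin phase from the rhodopsin phase. A difference staying near 180° across frequencies, with comparable amplitudes, indicates inversion, whereas a pure delay gives a difference that grows with frequency. Also compare the phase pattern with your 0.3 cd/m² rod data.

Calculate rod gain and delay only for levels that remain rod-like. Report reversed levels apart, with their measured amplitudes and phases intact. Not every laboratory finds the same behaviour, so let this comparison decide the status of 4 and 8 cd/m².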